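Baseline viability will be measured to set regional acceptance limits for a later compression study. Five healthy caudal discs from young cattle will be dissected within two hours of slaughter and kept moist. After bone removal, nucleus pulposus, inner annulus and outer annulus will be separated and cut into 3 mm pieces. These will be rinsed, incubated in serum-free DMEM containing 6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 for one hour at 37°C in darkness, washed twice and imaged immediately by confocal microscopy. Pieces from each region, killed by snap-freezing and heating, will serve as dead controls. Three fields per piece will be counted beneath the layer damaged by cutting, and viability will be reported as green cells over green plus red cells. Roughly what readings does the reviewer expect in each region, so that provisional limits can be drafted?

Healthy young discs, kept moist and dissected within two hours, should contain mostly living cells, perhaps 80 to 95 percent in every region. Disc cells are largely glycolytic and tolerate low oxygen, so the delay matters little. An hour without serum is also harmless, and counting beneath the cut surface excludes most cells killed by the blade.

Counting there does require both dyes to arrive. An hour is ample for cells exposed directly to medium, but these lie within concentrated proteoglycan in the nucleus and increasingly dense collagen toward the outer annulus. A freely diffusing molecule of this size could cover a few hundred micrometres in that time. Calcein AM, however, is hydrophobic, can stick to matrix, and is consumed by esterases along the way. It must then accumulate enough to be seen through tissue that scatters light and has its own green autofluorescence. Many living cells could therefore remain invisible.

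Would the ratio survive that loss? It would if dead cells were missed equally often, and cationic ethidium may well be slowed by the negatively charged matrix. But nothing ensures equal losses, and a compact red nucleus is generally easier to recognise than thin, faintly green cytoplasm. In a field with 90 living and 10 dead cells, detecting all the dead but only a fifth of the living gives 64 percent. The killed controls would still look perfect, since they never test whether living cells turn green.

The reviewer therefore expects sparse, patchy green staining and readings below true viability, very roughly 50 to 80 percent in the nucleus, 40 to 70 in the inner annulus and under 60 in the outer annulus, with some fields uncountable in any region. Confidence is moderate in the direction of the error and low in the figures and their order. Limits set so low could pass badly injured discs, so none should be drafted until a pilot, with stained pieces sectioned and counterstained for all nuclei, shows that nearly every cell at counting depth is labelled.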